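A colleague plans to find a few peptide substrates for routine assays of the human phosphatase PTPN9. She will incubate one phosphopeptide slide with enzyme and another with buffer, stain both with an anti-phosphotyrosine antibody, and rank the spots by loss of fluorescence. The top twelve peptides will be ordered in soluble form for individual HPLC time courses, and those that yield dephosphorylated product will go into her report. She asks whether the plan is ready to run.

The plan is sound. Stained arrays cause trouble when a dim spot is taken as proof that phosphate was removed. The scanner records antibody binding, which can fall without any reaction, for example when two slides stain unequally. Anyone who wants to interpret the hit list itself therefore needs duplicate slides and a catalytically inactive mutant for comparison.

Her slides, however, only decide which twelve peptides to buy. Every peptide in the report will have passed an HPLC assay that measures the product directly. A false hit will yield no product and drop out, having cost her some time but leaving her conclusions intact. She has no need to prepare a mutant or add stripping washes.

She should calculate each spot's loss as 1 − (enzyme signal / buffer signal) and choose her twelve from the top. The HPLC runs should include a known substrate and a randomly chosen non-hit as points of comparison. She can go ahead with the two slides and report as substrates the peptides that form product.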